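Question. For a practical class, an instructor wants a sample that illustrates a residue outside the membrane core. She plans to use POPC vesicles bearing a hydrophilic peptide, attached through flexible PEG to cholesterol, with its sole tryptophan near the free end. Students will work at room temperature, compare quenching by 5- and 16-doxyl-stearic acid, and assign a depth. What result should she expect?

Model answer. The exercise treats two labels on bendable chains as fixed landmarks. Whenever a landmark can wander, a strong signal may mean that it has come to the target, and the target's position is misread accordingly.

The textbook expectation is that the shallow 5-doxyl label wins. However, the 16-doxyl label ranges widely and probably snorkels up to the headgroups. With peptides of this design, a water-exposed tryptophan can be quenched by 16-doxyl and not at all by 5-doxyl. She should be ready for that result, although it is known from only one peptide family and mobility does not fully explain the missing 5-doxyl response. Students would put the residue in the core, 1–2 nm too deep, and learn the opposite of what she intends.

The handout should say that quenching by 16-doxyl alone gives no depth. After checking probe incorporation, she should have students titrate acrylamide in buffer and with vesicles, exciting at 290 nm. A surface tryptophan should retain roughly 60–100% of its Stern–Volmer constant. An untagged control is needed, since even a nonbinding peptide can lose about 30%. Spectra should stay near 350 nm, without the blue shift and brightening typical of burial. Finally, students should demonstrate binding by titrating peptide into di-8-ANEPPS-labelled vesicles and following the 455/525 nm excitation ratio at 670 nm emission, and only then assign the residue to the surface.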